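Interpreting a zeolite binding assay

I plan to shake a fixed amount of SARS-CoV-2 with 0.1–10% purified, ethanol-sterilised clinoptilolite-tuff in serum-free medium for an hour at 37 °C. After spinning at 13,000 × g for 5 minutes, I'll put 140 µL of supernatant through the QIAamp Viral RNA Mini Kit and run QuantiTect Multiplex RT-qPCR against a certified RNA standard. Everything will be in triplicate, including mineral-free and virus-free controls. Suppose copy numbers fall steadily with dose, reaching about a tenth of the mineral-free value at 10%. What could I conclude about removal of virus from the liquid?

My first thought is whether the mineral could lower the signal without removing virus. Aluminosilicate carried into the chaotropic lysis buffer could bind released RNA, and leached ions could inhibit amplification. Neither the certified standard nor an unspiked virus-free control would reveal that. But it would have to cost about 90% of the signal, or 3.3 cycles. By a rough settling estimate, this spin clears dense mineral particles down to 0.1–0.2 µm, leaving very little in carefully drawn supernatant. The kit's carrier RNA would compete for the remaining surface, and the column washes remove soluble ions. A tenfold artefact therefore seems unlikely. Adding control RNA to lysed, virus-free 10% supernatant would check it cheaply.

Could virus disappear for reasons unrelated to the mineral? Loss to tube walls, decay at 37 °C and slight pelleting of free virions also occur in the mineral-free control. Liquid trapped in the pellet reduces the recoverable volume, but does not lower the concentration in my fixed 140 µL sample. None of these explains a steady fall with dose.

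Then I consider what is being counted. RT-qPCR detects RNA from infectious virions, defective particles and any free fragments. For removal of free RNA alone to explain the result, it would have to make up at least 90% of the starting signal, which is unlikely in an ordinary culture stock where unprotected RNA is exposed to nucleases. Infectious particles need not fall in exactly the same proportion as total copies, though.

I would conclude that the tuff removes SARS-CoV-2 material from the liquid in a dose-dependent way, by about 90%, or one log, at 10% as measured by RNA copies, most likely through adsorption and sedimentation with the mineral. That applies to this serum-free medium. Claiming inactivation, or a particular drop in infectious titre, would need an infectivity assay.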